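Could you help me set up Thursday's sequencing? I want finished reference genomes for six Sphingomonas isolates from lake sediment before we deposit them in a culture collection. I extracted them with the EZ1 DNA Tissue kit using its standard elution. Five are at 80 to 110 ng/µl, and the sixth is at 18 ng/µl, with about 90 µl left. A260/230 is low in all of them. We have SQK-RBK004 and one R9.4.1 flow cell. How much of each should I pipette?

Use only 2 µl of each of the five stronger extracts, and move the sixth into water before barcoding it. The kit asks for 400 ng, but that would take 3.6 to 5 µl even of your better samples. EZ1 buffer reportedly inhibits the rapid preparation once you exceed 2 µl, perhaps because of sodium azide, so the additional extract could cost you reads.

1. Work out each volume as 400 divided by the concentration in ng/µl, with a ceiling of 2 µl for EZ1 eluate or 7.5 µl for DNA in water. Your five stronger samples all reach the ceiling, so each gets 2 µl plus 5.5 µl of nuclease-free water.

2. Confirm the mass by multiplying volume by concentration. You will have 160 to 220 ng. Chromosomes can close from about 125 ng, so take these directly into barcoding. The buffer itself depresses A260/230, and that reading alone is no reason to purify them.

3. Treat the sixth separately, since 2 µl supplies just 36 ng. Add 90 µl of AMPure beads to your 90 µl, mix by flicking, wash as usual and elute in about 20 µl of water. Measure it again, recalculate with the 7.5 µl ceiling, and make up any remaining volume with water.

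4. Sequence to at least 50× for every isolate. Expect trouble with closure if a barcode falls below about 30×, a mean read length of 2 kb or a read N50 of about 3 kb. If good DNA gives few reads, consider carryover before increasing the input.

5. Assemble with Flye, and give any open chromosome to a second assembler. Repeats in your isolates may still prevent closure.

The 2 µl figure is unconfirmed, and the mass guideline has not been established for Sphingomonas. You have six free barcodes, so consider using some for different volumes of one eluate and a bead-cleaned portion of it.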